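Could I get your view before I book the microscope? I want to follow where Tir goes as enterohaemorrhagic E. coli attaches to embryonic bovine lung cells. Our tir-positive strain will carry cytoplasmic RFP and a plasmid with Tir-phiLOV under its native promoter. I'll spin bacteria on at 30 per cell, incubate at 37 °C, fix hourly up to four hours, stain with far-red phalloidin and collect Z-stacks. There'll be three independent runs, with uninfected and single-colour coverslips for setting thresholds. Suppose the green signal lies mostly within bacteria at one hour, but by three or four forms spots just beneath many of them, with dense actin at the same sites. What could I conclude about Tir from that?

The first thing I'd weigh is whether the tag stops Tir behaving normally. Type III substrates must unfold to pass through the needle, and a very stable partner such as GFP can block export. However, phiLOV is much smaller, lacks that barrel and binds a flavin that is also available in the host cell. A serious export block would leave the green signal overlapping the bacterial RFP throughout. Its appearance beneath the bacteria, exactly where actin gathers, argues strongly against that. The tag could slow delivery somewhat, but that would affect the timing more than the destination.

Your strain also makes untagged Tir, which could build pedestals even if the fusion signalled poorly. That limits what you can say about the fusion's own activity, but hardly matters for following where Tir goes. You would only need to complement a tir deletion if you wanted to claim that the tagged protein itself supports actin recruitment.

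Could the spots instead be Tir gathered inside the bacterium, or signal from another channel? Axial resolution is not much finer than a bacterium's width, so an individual spot may be ambiguous. A consistent displacement from the RFP body towards the actin across many bacteria is much harder to explain that way, especially where you catch pedestals side-on. Your single-colour and uninfected coverslips cover bleed-through and host autofluorescence.

I'd book the microscope. That result would support the conclusion that Tir is mainly bacterial at one hour and, by three to four hours, has been delivered into host cells and concentrated beneath attached bacteria at actin-rich pedestals. This fits its established role as the intimin receptor that organises actin assembly. Because each time point is a separate fixed sample, describe it as a progression across the population, with the first delivery probably preceding the first visible spots.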